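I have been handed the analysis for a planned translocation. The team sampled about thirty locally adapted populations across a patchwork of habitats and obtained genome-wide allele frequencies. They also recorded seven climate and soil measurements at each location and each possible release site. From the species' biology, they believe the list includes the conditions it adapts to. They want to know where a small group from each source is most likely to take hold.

Thirty populations is very few for untangling seven measurements that probably move together. I'll confirm the correlations first. My reflex would be one latent factor mixed model containing everything, but it would apportion effects so noisily that the genomic offset could rank sites worse than simple environmental distance.

Since the drivers are probably on the list, I'll fit seven models, one per variable. That counts shared effects repeatedly, but the cost can be smaller than the cost of the noise.

I need to standardize the variables, carry that scaling over to the release sites, and choose the latent factor count from a genetic PCA. Each fit uses all L filtered SNPs and supplies one column of effect sizes to a matrix B. For source-to-site differences d, my score is dᵀBᵀBd/L, and lower is better. I mustn't just add seven offsets, which would drop the cross terms.

Support for this comes only from simulations, so I'll drop each population in turn, compare against Euclidean distance, and flag unstable ranks, especially for environmentally central sources.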